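**Judging helix alignment in protein fibers by polarized Raman**

In β-sheet-rich silk fibers, the helical amide I band can show no polarization preference while other helix-associated bands are clearly polarized along the fiber. Anyone reading amide I alone would call the helices random when their orientation is unresolved.

Zero anisotropy in one band never proves disorder, because opposing contributions or particular tilt angles also give zero. One possible explanation here is that aligned α- and 3₁-helices cancel, since their calculated amide I anisotropies are nearly equal and opposite. Alternatively, the helices may be largely unoriented, with the other bands picking up intensity from aligned sheets, turns or side chains.

The pattern occurs in native ribbon silk of the recluse spider *Loxosceles laeta*. It shouldn't be assumed elsewhere, because helix composition and band overlap may differ. With any similar fiber, inspect the helix-associated bands at 1266 and 1416 cm⁻¹ by default, since this costs little. Never rely on 1241 cm⁻¹ alone, because it is also assigned to β-sheet.

A workable recipe is to record spectra over 1150–1750 cm⁻¹ with laser polarization and analyzer both parallel to the fiber, then both perpendicular to it. Fit Gaussian–Lorentzian peaks with positions, widths and shapes shared across polarizations. Use five in amide I, including the helical component at 1658 cm⁻¹, and start with six in amide III. From peak heights, calculate P = (I∥ − I⊥)/(I∥ + I⊥). Refit 15 times, randomly varying starting positions and widths by up to ±5 cm⁻¹, heights by up to 10% and Lorentzian content over 0–100%. Stable fits do not validate the peak count or assignments. As internal controls, most coil bands should give P near zero, and most β-sheet bands should share a similar magnitude.

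If your conclusion depends on helix orientation, compare P at 1658, 1266 and 1416 cm⁻¹ on several fibers, varying the number and widths of neighboring peaks. Polarization that depends on those choices is inconclusive.

The usual reading of amide I remains right in other situations. Strong β-sheet anisotropy shows sheet alignment, and P near zero in an isotropic solution or randomly packed powder correctly reflects no net orientation. Fitting amide I in an orientation-averaged spectrum also still gives a usable estimate of total β-sheet content.

If 1658 cm⁻¹ is clearly polarized, this ambiguity does not arise. If all three bands are near zero, report no detectable helix alignment. If 1658 cm⁻¹ is near zero but the others stay polarized, report helix orientation as unresolved, and seek orientation-sensitive NMR or diffraction before claiming that two aligned helix types cancel.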